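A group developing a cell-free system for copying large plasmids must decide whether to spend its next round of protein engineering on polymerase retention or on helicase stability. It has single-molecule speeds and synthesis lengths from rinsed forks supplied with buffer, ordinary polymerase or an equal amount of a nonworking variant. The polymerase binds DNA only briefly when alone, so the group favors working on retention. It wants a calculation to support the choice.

Each recorded length arises from a fork moving at speed v until the first event that stops it. Independent stopping rates add, and mean duration is the reciprocal of their sum.

Let spontaneous stops occur at rate k₀. A nonworking variant at concentration c adds displacement at rate k_ex·c. Replacing an enzyme that has already left adds nothing, because that run is over. However, spare polymerase may bind and stabilize the helicase, so k₀ must depend on c:

L_dead ≈ v/(k₀(c) + k_ex·c).

Comparison with buffer therefore mixes two opposing effects, and runs can lengthen. If ordinary enzyme stabilizes equally and swaps without a visible pause, then L_active ≈ v/k₀(c). Subtraction gives

k_ex ≈ (v/L_dead − v/L_active)/c.

Calculate this from uninterrupted runs, fitting only resolved lengths. A positive value suggests exchange. A value near zero, with both lengths above buffer, makes helicase stability the better lead. That inference is indirect, so check whether the variant prolongs unwinding by helicase alone before committing. The polymerase's solitary lifetime cannot settle the choice, since helicase contact may extend it greatly.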